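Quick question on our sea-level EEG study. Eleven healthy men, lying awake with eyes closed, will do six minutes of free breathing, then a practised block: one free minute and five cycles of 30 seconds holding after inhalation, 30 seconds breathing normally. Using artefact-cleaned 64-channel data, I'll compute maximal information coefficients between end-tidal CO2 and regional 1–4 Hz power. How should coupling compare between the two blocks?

I start with how much CO2 variation each block offers. During free breathing, end-tidal CO2 wanders by roughly 1–2 mmHg, so any relationship with delta power is largely buried in spontaneous EEG fluctuation. A 30-second hold should raise it by roughly 5–8 mmHg, five times over. Since hypercapnia tends to slow the EEG, that gives the coefficient more shared structure to detect.

Could falling oxygen be responsible instead? Hypoxic slowing generally needs substantial desaturation, roughly into the low 80s or below. These men start at sea level, on the flat part of the haemoglobin dissociation curve, with an inhaled oxygen reserve and recovery between holds. I'd expect saturation to dip by only a point or two, which is far too little to explain the result.

I also notice that there is no end-tidal reading during a hold. The first exhalation afterwards captures the accumulated CO2, however, and the rise is smooth enough for interpolation to recover the slow cycle. That limits fine timing without erasing the contrast between blocks.

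Finally, the coefficient responds to any dependence, including effort and arousal that follow the same one-minute rhythm, and smooth signals raise its chance level. That could contribute appreciably, so I'd compare each block with surrogates that preserve autocorrelation and describe the result as coupling during the task, without assigning all of it to CO2.

I expect stronger CO2–delta coupling in the breath-hold block than in free breathing, probably modest in absolute size and varying by region, with hypoxia contributing negligibly. I'd use equal-length series with identical smoothing, have the men exhale first after each hold, and allow the same range of lags in both blocks.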